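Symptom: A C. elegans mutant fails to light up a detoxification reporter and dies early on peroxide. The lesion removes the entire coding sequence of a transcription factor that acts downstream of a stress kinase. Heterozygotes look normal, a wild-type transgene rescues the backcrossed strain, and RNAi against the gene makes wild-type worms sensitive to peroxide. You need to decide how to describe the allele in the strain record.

Diagnosis: This is a loss-of-function allele, and you can record it as a null.

Recessiveness, rescue and a matching RNAi survival defect can mislead when a mutant still makes an altered protein. If a factor normally changes from repressor to activator on receiving a signal, a missense change can leave it permanently repressing. Those worms and worms lacking the factor both survive stress poorly, so telling them apart takes knockdown in the mutant and comparison with a null.

Your strain has lost the whole coding sequence. It makes no protein that could repress anything, and RNAi in the mutant would have nothing to remove.

Action: Record the deletion endpoints, the backcrossing history and the rescue, which ties the phenotype to this gene. Then continue with the usual characterization. Measure several endogenous targets in mutant and wild-type worms, with and without peroxide. If they fail to rise in the mutant, as the reporter does, state that the factor is required for their induction and for normal peroxide resistance.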